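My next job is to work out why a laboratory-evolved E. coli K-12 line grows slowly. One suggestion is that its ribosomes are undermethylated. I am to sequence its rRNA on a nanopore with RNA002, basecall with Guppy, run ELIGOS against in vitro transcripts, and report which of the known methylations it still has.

I need the ancestor too. This pipeline misses m6A1618, the three m5C sites and m4Cm1402 in at least one normal E. coli strain, while calling m6A2030, so I could blame slow growth on losses that never occurred. Not every lab sees the same pattern, so I'll check ours. I'll process ancestral replicates identically, thin each to the evolved line's site coverage, with a minimum of 20 reads, and test them separately. Blanks stay undetermined unless every replicate has a call that neighbours can't explain. Only sites passing that test go forward as candidate losses for independent confirmation.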